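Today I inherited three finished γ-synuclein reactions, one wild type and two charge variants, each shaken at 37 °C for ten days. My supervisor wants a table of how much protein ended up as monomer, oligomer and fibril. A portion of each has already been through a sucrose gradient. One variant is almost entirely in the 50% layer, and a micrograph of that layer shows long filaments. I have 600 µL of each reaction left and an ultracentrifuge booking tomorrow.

It is tempting to enter that variant as fully fibrillar, but what else could be in the 50% layer? Dense synuclein oligomers can travel just as far. The micrograph proves that fibrils are present without telling me their share of the mass. What I can exploit is that dense oligomers can stay in the supernatant during a short spin in plain buffer. Fibrils therefore have to come out, and be counted, before the gradient.

I will resuspend each reaction without sonicating and hold some back. A measured volume gets 30 minutes at 100,000g in reaction buffer with no sucrose. Densitometry then gives me s, the supernatant concentration divided by the unspun concentration.

Stopping there would lump the oligomers in with monomer. So the supernatant goes straight onto a 10–50% sucrose step gradient for 4 hours at 113,000g, alongside tubes of unspun reaction, fresh monomer and preformed fibrils. I will quantify all fractions by SDS-PAGE, bottom included, and correct for their volumes. Fresh monomer marks the monomer zone, probably 10% sucrose or less, and m is the share of recovered supernatant protein found there. Everything deeper in that tube counts as oligomer, even at 50%.

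My table entries will be 100 × (1 − s) for fibril, 100 × s × m for monomer and 100 × s × (1 − m) for oligomer.

Those always total 100, so I must check recovery against the load separately. I also need negative-stain grids of the bottom fractions with and without pelleting. If short fibrils survive, I will lengthen the first spin and confirm that it clears the fibril control. If the pellet itself is not clearly fibrillar, I will label it pelletable material.

Small or fragile oligomers may score as monomer, which deserves a footnote. Evidence for hidden dense oligomers rests mainly on one variant, so each of my three gets its own measurement.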